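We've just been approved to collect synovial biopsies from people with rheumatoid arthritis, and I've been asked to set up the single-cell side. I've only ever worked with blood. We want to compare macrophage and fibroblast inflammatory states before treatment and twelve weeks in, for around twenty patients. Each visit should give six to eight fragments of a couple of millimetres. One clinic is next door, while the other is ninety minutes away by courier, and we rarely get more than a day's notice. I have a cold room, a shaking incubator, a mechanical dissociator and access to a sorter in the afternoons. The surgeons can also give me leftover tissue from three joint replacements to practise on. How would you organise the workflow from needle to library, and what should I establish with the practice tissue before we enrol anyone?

I'd cryopreserve intact fragments, then process each patient's two visits together. This is well established for synovium, removes the short notice problem and keeps batch separate from treatment.

At each visit, sample the same joint, fix one or two fragments for histology, and pool the rest to average out patchy inflammation. Transport them in cold medium and freeze after the same delay for both clinics, say three hours. Use 1 ml of CryoStor CS10 per vial, ten minutes on ice, a controlled-rate container at −80 °C overnight, then liquid nitrogen.

On processing mornings, thaw four to six samples quickly, rinse and mince. Digest in RPMI with Liberase TL and DNase I, each at 100 µg/ml, shaking for 30 minutes at 37 °C. Quench with cold medium containing serum, strain at 70 µm and keep everything cold. Add Fc block, then stain for viability, CD45, CD14, podoplanin, CD31 and CD235a. That afternoon, sort live cells without red cells through a 100 µm nozzle, and load promptly, aiming to recover 5,000 to 10,000 per sample. If you pool, use hashtags, since genotypes can't separate one patient's visits.

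Cut the practice tissue into biopsy-sized pieces of synovial lining so that yields are realistic. Use the first donor to compare 15, 30 and 45 minute digests, with and without gentle mechanical dissociation, since fibroblasts are harder to release than leukocytes. Use the second to compare fresh with frozen tissue and test the courier delay. Make the third a full rehearsal through sequencing, comparing FOS, JUN and IL1B against undigested tissue. If digestion induces them strongly, shorten it or add a transcription inhibitor.

Before enrolling, I'd want over 80% viability after sorting, at least 20,000 live cells per biopsy set, and recovery of macrophages plus lining and sublining fibroblasts. Replacement tissue is often osteoarthritic and less cellular, which usefully mimics treatment responders. Expect to lose neutrophils on freezing. If your target populations suffer too, pilot a probe-based assay on fixed fragments.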